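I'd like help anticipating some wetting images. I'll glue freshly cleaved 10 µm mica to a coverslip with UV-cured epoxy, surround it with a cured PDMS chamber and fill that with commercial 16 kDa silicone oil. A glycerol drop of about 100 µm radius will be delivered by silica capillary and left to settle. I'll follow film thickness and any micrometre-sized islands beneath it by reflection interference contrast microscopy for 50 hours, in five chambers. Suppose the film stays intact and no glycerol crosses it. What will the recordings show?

Glycerol is denser than silicone oil by about 0.3 g/mL, so the drop sinks with a net weight of roughly 10 nN. That is tiny compared with capillary forces, so it stays almost spherical and flattens over a patch only a few micrometres in radius. Reflections from the mica-oil and oil-glycerol interfaces interfere, reporting the gap as it narrows. Drainage is quick at first and then slows sharply, until surface forces and confined polymer support the load.

An island would need a supply of liquid. With the film intact and no glycerol crossing, the drop provides none. Could something else imitate one? Mica adsorbs water from the air and oil, but below saturation this forms molecularly thin layers, not micrometre-sized droplets. The cured epoxy is behind the mica, and any chains leaching from the PDMS simply mix with the oil. Cleavage steps or dust would be visible from the first frame.

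All five chambers should therefore show concentric interference rings that shift as the drop approaches, surrounding a small central patch. Its intensity should change most in the first minutes, then level off as the film approaches a thickness probably in the nanometre range. For the rest of the 50 hours, you should see a smooth, nearly unchanging patch beneath an unspread drop, with no growing islands and no advancing contact line.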